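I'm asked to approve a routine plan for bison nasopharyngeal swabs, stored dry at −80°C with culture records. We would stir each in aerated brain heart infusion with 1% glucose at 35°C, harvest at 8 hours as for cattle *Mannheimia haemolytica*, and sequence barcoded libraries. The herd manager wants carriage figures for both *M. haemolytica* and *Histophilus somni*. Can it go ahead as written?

I see two targets and one clock, and the clock was set for just one of them. If the other takes longer to get going, its delay will be recorded as a failure. I remember this from spinal cord recordings: a channel blocker can need over an hour in thick, cool slices, probably partly through slow penetration. Exposures copied from thinner, warmer tissue make responsive cells seem indifferent.

Our copied exposure is the 8-hour incubation, and *H. somni* may be the cell that hasn't answered yet. We could tell the manager that it is rare when it isn't.

I don't know its pace in bison material. From frozen cattle swabs it can grow in this very broth, whatever the manuals say about CO₂ and supplements, so I won't drop it from the list. But it peaks at about 14 hours there, on slender evidence, while *M. haemolytica* is done by 8. Total 16S won't guide me either, since that flattens by 10.

I'll ask for a time course first: culture-positive and culture-negative swabs, 14 mL each, with 1 mL pelleted at zero and at two-hour intervals from 8 through at least 16. We'll plot each species' qPCR by culture status, and choose the hour when the two targets are jointly highest.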